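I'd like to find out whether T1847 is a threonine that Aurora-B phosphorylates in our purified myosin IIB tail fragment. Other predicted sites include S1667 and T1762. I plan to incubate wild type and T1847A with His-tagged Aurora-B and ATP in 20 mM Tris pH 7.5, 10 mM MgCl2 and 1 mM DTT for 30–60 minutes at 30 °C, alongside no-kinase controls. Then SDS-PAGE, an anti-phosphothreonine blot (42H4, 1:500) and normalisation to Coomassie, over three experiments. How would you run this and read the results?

I'd run it as you've planned. A reproducible loss of kinase-dependent signal in T1847A would be good evidence that Aurora-B phosphorylates T1847 in vitro.

Use equal amounts of the two fragments, the same kinase mix and roughly 100–200 µM ATP. Take samples at 30 and 60 minutes, and put wild type, mutant and their no-kinase controls on the same blot. Block with BSA, keep the exposure below saturation, and use the fragment's size to distinguish it from autophosphorylated Aurora-B. For each experiment, divide the band by its Coomassie signal, subtract the no-kinase value and express the mutant relative to wild type.

The thing I'd wonder about is whether 42H4 reports all the phosphate faithfully. It shouldn't see phosphoserine at S1667, and it may bind one phosphothreonine somewhat better than another. Would that change your answer? It would if you wanted the fraction of total phosphate carried by T1847. But you're asking whether that threonine is used at all. Every other site has the same local sequence in both proteins, so the antibody's preferences there apply equally to both. Being blind to serine actually helps, because it removes signal that could hide the difference. So I'm happy with this antibody for the question.

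If wild type gives a clear band and the mutant falls close to background, T1847 is the main threonine site detected. If the mutant is consistently weaker but still positive, T1847 is a site and another threonine, possibly T1762, is used too. If the two are equal, you have no evidence for T1847, although a minor or poorly detected site remains possible. If wild type itself is blank, check that the kinase is active before interpreting anything.

Show all three experiments, and describe any drop as a percentage of the phosphothreonine signal.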